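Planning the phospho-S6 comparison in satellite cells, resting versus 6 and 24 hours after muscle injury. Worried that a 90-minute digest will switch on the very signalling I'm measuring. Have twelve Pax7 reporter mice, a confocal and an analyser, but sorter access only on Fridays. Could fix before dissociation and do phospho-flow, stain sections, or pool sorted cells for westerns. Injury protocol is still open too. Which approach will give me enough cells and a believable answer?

I'd stain sections from muscle fixed immediately. Digestion does activate this pathway, and sections avoid it, need no sorter and cope with the low cell numbers after injury.

1. Use four mice each for uninjured, 6 and 24 hours. Resting controls should be separate animals, because injury raises mTORC1 activity in the opposite leg's satellite cells. Finish any tamoxifen at least a week beforehand.
2. Inject 10 µL of 1.2% BaCl2 along the TA, as the usual 50 µL kills more satellite cells and delays the survivors' division. You may still lose half or more, so cut extra sections and score within damaged regions, since small volumes can leave uninjured patches. Harvest all groups at the same time of day, since feeding affects phospho-S6.
3. Perfuse with 4% paraformaldehyde, postfix for two hours on ice, cryoprotect in sucrose and cut at 10 µm.
4. Stain for phospho-S6 (Ser240/244 is the more mTORC1-specific site), laminin and DAPI, boosting the reporter with an antibody if needed.
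5. Using fixed confocal settings, measure 50 to 100 cells per mouse blind, within a reporter mask to exclude fibre and macrophage signal. Treat each mouse as one replicate.

An injured, rapamycin-treated spare mouse makes a good specificity control.

Fixing before dissociation for phospho-flow is the best alternative if you want fuller distributions, but yields fall and it needs a pilot. I'd skip westerns, which would consume your mice and retain the digestion artefact.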